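An enzymologist watching a fluorescent nucleotide compete for KRas would naturally assume that any slow brightening marks the competitor's departure. However, slow brightening can occur with no competitor present, probably because some protein only gradually becomes able to bind. Leaving this out of the model should inflate the competitor's fitted on-rate. In general, a process denied its own term shows up in another's.

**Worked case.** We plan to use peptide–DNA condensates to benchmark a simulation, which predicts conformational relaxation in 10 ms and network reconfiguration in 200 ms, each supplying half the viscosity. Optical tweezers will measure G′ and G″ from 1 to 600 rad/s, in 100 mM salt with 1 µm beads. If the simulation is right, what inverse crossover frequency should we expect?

It is tempting to answer 200 ms, but that treats a composite response as one process, leaving the neglected part to distort the result. The crossover gives a relaxation time exactly only for a single Maxwell mode. Conformational motion is here the omitted step, like the protein's conversion, and the apparent network time suffers, like the on-rate.

In this case the bias can be computed. The crossing approximates the slow mode only while the fast-to-slow viscosity ratio is comfortably below 0.25. With equal shares, expect one clean crossing near 90 rad/s, or 11 ms. Calling this reconfiguration would lead us to reject a correct simulation as eighteenfold too slow.

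The proper benchmark is the slower time from a joint fit of both moduli to two components:

G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²]

G″ = Σ ηᵢω/[1 + (ωτᵢ)²]

Use ω in rad/s, logarithmic residuals and nonnegative viscosities ηᵢ, with times τ₀ < τ₁. Bootstrap over replicates, since the standard error of τ₁ can approach 50%, and compare its interval with the predicted 200 ms.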